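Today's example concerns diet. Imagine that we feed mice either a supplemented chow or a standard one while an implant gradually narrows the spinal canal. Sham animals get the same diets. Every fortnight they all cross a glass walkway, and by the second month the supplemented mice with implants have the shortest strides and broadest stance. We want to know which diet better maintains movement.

Those prints arise when a mouse is weak, and also when stepping hurts. Our supplement might spare motor capacity yet raise sensitivity, and then we would pick the wrong winner. So accompany each walkway session with filament and tail flick testing. Finish by comparing swim speed and rotarod endurance against diet-matched shams. Water takes weight off the feet, and the rod comes last because training might double as physiotherapy. If the hypersensitive mice win both tasks, think guarding. This idea has had little testing, so ask whether an analgesic that causes no drowsiness lengthens their steps.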